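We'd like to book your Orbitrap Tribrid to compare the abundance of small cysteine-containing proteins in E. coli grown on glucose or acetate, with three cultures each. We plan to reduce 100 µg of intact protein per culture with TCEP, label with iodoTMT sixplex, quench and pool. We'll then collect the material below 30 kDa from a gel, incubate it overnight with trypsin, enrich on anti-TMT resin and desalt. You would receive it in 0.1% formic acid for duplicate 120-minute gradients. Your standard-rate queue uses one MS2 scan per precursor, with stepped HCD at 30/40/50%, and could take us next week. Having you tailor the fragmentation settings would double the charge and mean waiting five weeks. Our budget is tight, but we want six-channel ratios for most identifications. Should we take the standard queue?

The issue is whether one generic scan can give both a sequence and six usable reporters. IodoTMT sits on cysteine through a thioether, so I wonder whether it needs special treatment, but its reporters come from the same cleavage as in ordinary TMT. Taking the percentages as normalized collision energies, the 30% step should preserve sequence ions while 40% and 50% release reporters, all read together. That is close to what I would choose if tailoring it. The channels are about one dalton apart, so they need no unusual resolution.

Could the preparation undermine that? TCEP can consume some iodoacetyl reagent, but it is routine with excess label. A thiol quench creates tagged small molecules that could compete for the anti-TMT resin, but the gel should remove those before enrichment. Any SDS should be cleared by the subsequent washes and cleanup. Each tag adds roughly 0.33 kDa, shifting proteins near the 30 kDa boundary, but pooling comes first, so all channels shift together. The same goes for losses or thioether oxidation during the overnight digest. Lysines remain free, so trypsin should cut normally.

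Coisolation can compress MS2 ratios, although the size cut and cysteine enrichment simplify the mixture considerably for a 120-minute gradient, and different collision energies wouldn't cure it anyway. Starting from 600 µg in total should leave enough for duplicate injections. Proteins nearly absent on one carbon source may have weak channels under any settings.

The remaining practical point is that a general method may start its scan above the reporters at m/z 126 to 131, which takes only a moment to check.

I'm confident the standard queue is the right choice, and I expect six-channel ratios for most identified labeled peptides. I would book next week, confirming on the submission that the MS2 scan starts at m/z 120 or below.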